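A protein chemist naturally assumes that boiling in detergent ends a reaction. Yet SpyCatcher and SpyTag, partners that link permanently, can apparently continue linking in the stored sample, possibly because SpyCatcher refolds. A delayed gel then shows too little starting material. More generally, a sample that is still changing cannot faithfully report its earlier state.

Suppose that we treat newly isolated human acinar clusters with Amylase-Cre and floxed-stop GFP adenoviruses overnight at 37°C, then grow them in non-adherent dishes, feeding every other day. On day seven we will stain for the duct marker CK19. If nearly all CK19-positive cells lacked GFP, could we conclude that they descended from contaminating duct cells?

The original state is recorded only after a delay, so anything that converts meanwhile is missed. The mechanisms differ, but the parts correspond:

- Storage before the gel matches the warm night of transduction.
- Unlinked protein matches acinar cells with an active amylase promoter.
- Late-formed product matches cells that turn duct-like before making Cre.

Such cells would look as though they had been ductal all along, so the conclusion would be unsafe.

Transduce at 4°C instead, where the cells remain acinar and adenovirus still works. Use each vector at a multiplicity of 100 overnight, wash, and move to 37°C for at least five days. This labels nearly 30% of directly plated cells, more than warm exposure does. Confirm the efficiency in suspension, and assign ancestry only to cells that are green.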